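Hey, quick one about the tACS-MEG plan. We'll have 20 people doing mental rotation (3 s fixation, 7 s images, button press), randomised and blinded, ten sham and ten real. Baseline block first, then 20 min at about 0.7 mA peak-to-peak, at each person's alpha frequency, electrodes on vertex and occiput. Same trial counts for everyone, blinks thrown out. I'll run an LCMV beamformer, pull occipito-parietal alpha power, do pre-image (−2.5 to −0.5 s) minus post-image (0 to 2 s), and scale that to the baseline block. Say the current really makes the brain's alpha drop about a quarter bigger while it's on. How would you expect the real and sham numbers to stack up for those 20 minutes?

I notice that only the real group's stimulation block contains an artifact, right at alpha, and the beamformer will leave some behind. Steady residue adds equally to both windows, though, so subtracting absolute power removes it on average. Dividing by the baseline block's drop keeps that benefit, whereas decibels or percentage change from pre-image power would not.

Would the residue stay steady across image onset? Heartbeat, breathing and movement modulate it, but only changes locked to the task survive averaging. If alpha normally drops by roughly 40%, the extra quarter is 10% of alpha power. With residue ten times alpha power, mimicking that takes a consistent 0.5% amplitude fall. I'd expect less from a current-controlled stimulator and a still head, although movement around button presses could leak past the filter and deserves checking.

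I also wonder about the scaling, since filters fitted during stimulation differ from baseline filters and may pass less brain signal. Losing about 10% in amplitude would erase the effect, so I'd confirm comparable gain by applying the stimulation-block weights to the baseline data too.

I'd expect real to come out above sham, roughly 125% of baseline against 100%, with any time-on-task drift shifting both and considerable scatter at ten per group. I'd keep the subtraction in linear power and compare the raw artifact envelope between the two windows, confirming that it has no onset-locked change that tracks people's apparent enhancement.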